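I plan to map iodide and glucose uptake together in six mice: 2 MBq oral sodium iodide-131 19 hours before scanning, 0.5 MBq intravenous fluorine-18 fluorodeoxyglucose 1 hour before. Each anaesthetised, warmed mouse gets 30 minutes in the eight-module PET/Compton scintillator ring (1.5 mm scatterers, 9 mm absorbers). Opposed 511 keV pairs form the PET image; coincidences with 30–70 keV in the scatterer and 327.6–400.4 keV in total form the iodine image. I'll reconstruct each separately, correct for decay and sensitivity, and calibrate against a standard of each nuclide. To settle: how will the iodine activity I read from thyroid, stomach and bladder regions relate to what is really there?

The first thing to compare is how much of each tracer remains. After 19 hours, most iodide outside the thyroid has been excreted. As rough estimates, the thyroid might hold 100–400 kBq, the stomach tens of kBq, and the bladder a few to tens. About 340 kBq of fluorine-18 remains before any voiding, with perhaps 50–150 kBq in the bladder. It also emits about 1.9 photons per decay, against 0.8 at 364 keV for iodine.

Your energy window will not reject all of these. A 511 keV photon can leave 50 keV in the scatterer, deposit about 300 keV by scattering in the absorber, and escape, totalling 350 keV. Such escape is common in 9 mm of scintillator. These events get cone angles wrong by roughly 10–15 degrees, producing a broad false signal around fluorine-rich organs. Even if their acceptance per photon were only a fifth of iodine's, 100 kBq of fluorine would supply as many events as about 50 kBq of iodine. That rivals or exceeds the true bladder signal, and neither separate reconstruction nor single-nuclide calibration subtracts it.

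Expect the thyroid to be closest to the truth, with a modest upward bias. The stomach will probably read high from surrounding heart, kidney and gut activity, while the bladder may read severalfold high or show iodine that is barely there. Scan a fluorine-only phantom through the iodine window and subtract its contribution, scaled to the PET distribution. Check this against an iodine scan before FDG injection or gamma counts of excised organs and urine.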